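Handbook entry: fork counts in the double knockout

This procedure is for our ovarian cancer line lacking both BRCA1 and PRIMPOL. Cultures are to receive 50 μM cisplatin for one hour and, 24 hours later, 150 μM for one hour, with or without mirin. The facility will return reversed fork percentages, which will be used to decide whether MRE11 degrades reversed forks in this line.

1. Check the genotype. Mirin rescue can mislead in pre-dosed BRCA1-null cells that express PRIMPOL, whose fiber tracts stay intact. This line lacks PRIMPOL during both doses, so degradation runs at single-dose levels.
2. Give 50 μM mirin for four hours, with the second cisplatin dose in the last hour, so that MRE11 is inhibited when forks stall.
3. Compare reversal against vehicle. Extra microscopy in proficient cells is unnecessary, because that control addresses rescue without tract loss.
4. If mirin restores reversed forks, conclude that they were being degraded.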